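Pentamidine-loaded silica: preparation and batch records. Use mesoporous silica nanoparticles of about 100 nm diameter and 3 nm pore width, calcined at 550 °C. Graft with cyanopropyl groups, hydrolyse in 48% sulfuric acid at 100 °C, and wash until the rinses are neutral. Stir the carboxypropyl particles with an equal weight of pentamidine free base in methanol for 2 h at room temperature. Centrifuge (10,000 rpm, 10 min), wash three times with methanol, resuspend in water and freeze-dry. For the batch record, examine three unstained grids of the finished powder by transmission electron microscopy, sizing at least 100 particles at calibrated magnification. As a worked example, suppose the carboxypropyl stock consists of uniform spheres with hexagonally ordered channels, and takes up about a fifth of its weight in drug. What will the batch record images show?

Let's start with how much space the drug needs. We have 0.2 g per gram of carrier, roughly 0.17 cm³, against a typical pore volume of roughly 0.5–1 cm³. It fits comfortably, and three washes remove the excess that might otherwise crystallise outside. Unstained organic material adds little contrast beside silica.

Could loading damage the framework? Pentamidine is a strong base, and base attacks silica, but erasing channels means dissolving a substantial part of the walls. We have calcined silica in methanol, where its solubility is very low, for only two hours at room temperature. By the time we add water, the excess base is gone and the remainder is largely paired with carboxyl groups.

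What about mechanical collapse? Centrifuging at roughly 10,000 g puts well under a megapascal on a small pellet, whereas crushing these pores takes tens to hundreds of megapascals. Freeze-drying may clump particles, but the framework has already survived aqueous processing and should stay intact.

We should therefore see uniform spheres of about 100 nm, essentially like the stock, with some clustering. Suitably oriented particles will show ordered channels of about 3 nm, as honeycombs end-on and stripes side-on. The images will confirm preserved structure, although the drug itself will not be distinguishable.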